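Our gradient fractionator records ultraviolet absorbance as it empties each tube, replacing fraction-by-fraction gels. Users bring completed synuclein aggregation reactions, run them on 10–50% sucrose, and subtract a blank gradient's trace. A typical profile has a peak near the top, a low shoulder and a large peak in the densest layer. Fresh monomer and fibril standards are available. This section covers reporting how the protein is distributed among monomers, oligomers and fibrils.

1. Pellet fibrils beforehand in plain reaction buffer (100,000g, 30 minutes). Dense oligomers stay suspended, whereas in sucrose they can join the fibril peak, and absorbance cannot distinguish them.
2. Assay concentration before and after by HPLC, since the percentage removed represents fibrils.
3. Run and scan the supernatant's gradient. Split the remaining percentage by area, assigning the monomer standard's zone to monomer and everything deeper, bottom included, to oligomer.
4. Verify fibril removal by microscopy, spinning longer if necessary, because evidence beyond one γ-synuclein variant is limited.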